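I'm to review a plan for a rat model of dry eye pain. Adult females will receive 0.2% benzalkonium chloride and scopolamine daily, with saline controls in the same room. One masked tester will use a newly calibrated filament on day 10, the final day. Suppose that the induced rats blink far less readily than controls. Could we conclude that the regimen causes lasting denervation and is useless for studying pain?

A worn filament would be most people's first thought, but ours will be freshly calibrated and used on both groups.

What bothers me is inferring a permanent state from one early observation of an ongoing injury. It feels natural to assume that more exposure must bring more of the same effect. Yet tissue can heal and change its responses while the insult continues, and a single time point can't distinguish a passing stage from an end state.

Guinea pigs on these two agents give me a concrete reason for doubt. Their corneas are nearly anesthetic and sometimes ulcerated around day 10, probably because of acute injury. By day 21, with nothing withdrawn, they are hypersensitive. That evidence is thin, and I can't assume that rats share either the reversal or its dates. But if they do, we would discard a usable model shortly before it developed the pain we want. All we could claim is reduced touch sensitivity on day 10.

I'll recommend a pilot lasting at least three weeks at unchanged doses, with veterinary monitoring and humane endpoints agreed first. We should measure sensitivity before induction and then repeatedly, pairing each reading with a slit-lamp examination and saline controls. If rats follow guinea pigs, sensitivity should climb above control values as swelling and ulcers subside. We would then take the pain baseline at that stage and keep inducing throughout treatment.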